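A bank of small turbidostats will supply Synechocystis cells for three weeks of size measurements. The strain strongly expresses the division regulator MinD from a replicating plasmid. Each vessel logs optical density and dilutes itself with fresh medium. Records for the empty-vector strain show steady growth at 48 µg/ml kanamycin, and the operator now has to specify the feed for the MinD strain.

Start the feed near C/15, about 3 µg/ml, where C is the empty-vector dose, and test twofold steps from C to C/32.

The reasoning begins with each plasmid copy supplying both resistance and MinD. More kanamycin probably favors more copies, so MinD can become lethal at doses the control tolerates. Damage takes generations to show, so early density readings can overstate the sustainable dose severalfold. Therefore, accept only a dose that retains the plasmid through several culture turnovers without blue supernatant from lysis. The starting ratio is borrowed from Fremyella, so these vessels must establish the actual limit.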